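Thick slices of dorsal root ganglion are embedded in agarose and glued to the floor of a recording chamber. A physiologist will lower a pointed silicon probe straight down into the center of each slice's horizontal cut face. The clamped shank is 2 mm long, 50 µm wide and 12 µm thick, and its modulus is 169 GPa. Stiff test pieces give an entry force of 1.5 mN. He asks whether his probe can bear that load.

Use the conventional fixed-pinned factor, K = 0.7.

**When would that factor be unsafe?**

It is unsafe on whole ganglia, whose tough, rounded sheaths and mobility let the tip move sideways. Those require K = 2, roughly doubling the thickness.

**Why is it reasonable here?**

The probe meets a flat, secured cut face squarely, so there is no sheath to skate across and the tissue cannot roll.

**Is the probe adequate?**

Yes. Taking I = wt³/12, the critical load π²EI/(0.7L)² is about 6 mN, four times the entry force.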